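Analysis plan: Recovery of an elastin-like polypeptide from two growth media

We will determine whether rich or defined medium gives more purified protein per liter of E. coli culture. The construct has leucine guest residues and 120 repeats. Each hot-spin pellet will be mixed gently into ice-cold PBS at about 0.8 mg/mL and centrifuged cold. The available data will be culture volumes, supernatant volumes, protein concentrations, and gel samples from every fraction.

Cold supernatants can understate production when a hydrophobic ELP stays aggregated after cooling. That concern applies to short leucine chains of around 20 repeats, especially above roughly 0.4 mg/mL, which call for minimal warming and sonication on ice. Ours has 120 repeats and should redissolve readily, so we will use ordinary cold resuspension.

Yield will be supernatant concentration multiplied by supernatant volume, divided by culture volume. Because findings on redissolution vary between laboratories, we will confirm on the routine gel that little product remains in the cold pellet.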